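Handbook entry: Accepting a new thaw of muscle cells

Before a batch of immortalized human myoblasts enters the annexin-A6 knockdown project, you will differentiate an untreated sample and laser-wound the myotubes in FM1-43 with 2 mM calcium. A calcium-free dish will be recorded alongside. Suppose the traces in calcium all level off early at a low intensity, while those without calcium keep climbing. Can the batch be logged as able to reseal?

1. Confirm which cells were recorded. Short recordings can understate damage after partial annexin-A6 knockdown, where many traces are ambiguous and most wounded myotubes later detach. That pattern comes from one line with one shRNA, and it varies between laboratories, so check for it when the knockdown work begins. The present sample is untreated, and heavy later loss is not expected.

2. Overlay the recordings made with and without calcium. Resealing needs calcium, so the calcium-free dish shows what an open wound looks like on our microscope.

3. Classify every trace. A low plateau counts as repaired, a large continuing rise as unrepaired, and anything else as undetermined. Keeping the third class prevents forced calls, but here it is empty.

4. Take the dye result at face value. Following each cell's attachment for an hour is useful when traces leave the outcome open, whereas these early, low plateaus already answer the question.

5. File the traces with the laser settings so that later thaws can be compared, and log the batch as able to reseal.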